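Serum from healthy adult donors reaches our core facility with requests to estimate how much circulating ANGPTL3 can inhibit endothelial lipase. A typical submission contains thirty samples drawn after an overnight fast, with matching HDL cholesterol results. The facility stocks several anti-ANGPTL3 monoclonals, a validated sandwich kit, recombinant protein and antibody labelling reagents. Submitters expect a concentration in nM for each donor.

Most people would run the kit and call its result active ANGPTL3. Expect that to be over twofold too high. The recombinant standard is chiefly inhibitory trimer, but the kit's two epitopes also capture and detect monomer, which appears to predominate in serum and lack activity. Supporting data are few, so include step 3.

1. Use one N-terminal monoclonal twice, biotinylated for capture and labelled for detection. Monomers then have no free epitope and drop out.
2. Calibrate against wild type shown to be trimeric on blue native PAGE, so that the scale represents trimers. Convert with nM = (ng/mL)/190.
3. Assay Superdex 200 serum fractions both ways. An early trimer peak, overlapped by a larger kit-only peak, supports selectivity.
4. Refractionate after adding wild type or L124A separately. Only wild type should appreciably increase trimer signal, which shows that monomer is ignored.
5. Check purified ANGPTL3/8 and correct for its contribution, since it can potentially bridge identical antibodies.
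6. Issue trimer concentrations with total, ratio and ANGPTL3/8. Omit percentage inhibition, which these values cannot reliably predict.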